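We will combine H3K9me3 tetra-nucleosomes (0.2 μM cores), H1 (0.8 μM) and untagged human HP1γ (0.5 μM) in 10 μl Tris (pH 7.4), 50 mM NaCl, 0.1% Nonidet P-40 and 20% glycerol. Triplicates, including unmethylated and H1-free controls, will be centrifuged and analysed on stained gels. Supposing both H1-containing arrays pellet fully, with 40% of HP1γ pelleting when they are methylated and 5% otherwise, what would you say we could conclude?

What I need to know is whether anything besides the methyl mark differs between the two pellets. Both H1-containing arrays come down fully, so unequal chromatin recovery can't explain the gap.

Could HP1γ be precipitating by itself or with H1? The unmethylated reaction has the same HP1γ, H1, buffer and spin, so that background, along with trapped liquid, should be contained within its 5%. For it not to cancel, methylation would have to make a further 35% of the HP1γ insoluble without binding it, perhaps by greatly changing the amount of free H1. That is far less plausible than the chromodomain recognising H3K9me3, and the H1 bands will show whether the pellets carry similar amounts.

The quantities also make sense. Forty percent of 0.5 μM is 0.2 μM, or about one HP1γ monomer per nucleosome, within the capacity of 0.4 μM methylated tails. Each tube holds roughly 100 ng of HP1γ, so the pellets contain roughly 40 ng and 5 ng. The smaller band needs a sensitive stain, and I wouldn't treat the eightfold ratio as precise, but even a twofold error there leaves a clear difference.

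The H1-free comparison is less well matched. Short arrays in 50 mM NaCl without magnesium should stay largely soluble, so HP1γ could bind them and still remain in the supernatant. An empty pellet there would not show that binding needs H1, but this doesn't affect the comparison between the two fully pelleted arrays.

I would conclude that HP1γ binds H1-containing, condensed tetra-nucleosomes in a strongly H3K9me3-dependent way, and that H1 at this concentration does not prevent recognition of the mark. These figures alone don't say whether H1 strengthens or weakens that binding.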